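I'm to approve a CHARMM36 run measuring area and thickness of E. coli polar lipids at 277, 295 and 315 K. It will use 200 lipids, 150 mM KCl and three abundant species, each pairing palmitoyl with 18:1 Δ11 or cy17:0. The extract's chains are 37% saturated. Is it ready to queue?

A varied population is being represented by its commonest members. That can shift its proportions, and it removes irregularities that probably keep molecules from packing neatly.

Here, palmitoyl in every pair makes the chains 50% saturated, and short 16:1 disappears. My bilayer could come out too tight and thick, even partly gelled at 277 K, and I'd attribute that to the extract.

So I'll revise it. Keeping only dominant native chains can over-order a cold bilayer. I need the right saturated fraction, even if one lipid has no saturated chain, and non-native oleoyl (18:1 Δ9), whose more central kink can offset the lost variety. I'll start with 72% POPE, 23% PG with two cy17:0 cis-9,10 chains, and 5% cardiolipin with two palmitoyls, one oleoyl and one cy17:0. Other labs' results are mixed, so I'll check it against the full composition at each temperature, with microsecond replicates at 277 K.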